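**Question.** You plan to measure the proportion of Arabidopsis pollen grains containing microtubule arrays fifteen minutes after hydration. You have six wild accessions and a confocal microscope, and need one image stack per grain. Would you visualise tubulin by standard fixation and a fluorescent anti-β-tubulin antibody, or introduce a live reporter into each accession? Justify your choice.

**Model answer.** Detecting a polymer through its subunit can mislead if the labelled molecules are distributed differently from the native filaments. In living Arabidopsis grains, tagged tubulin can give a haze that misses real arrays, possibly through poor incorporation or a large free pool. Findings differ among laboratories, so live markers, including the usually preferable MAP4 binding domain, should be checked against staining.

That difficulty requires the cell to express a fusion protein. These wild grains build their arrays entirely from their own tubulin, and the antibody arrives after fixation. A single time point also gains nothing from six transgenic lines.

I would therefore fix at fifteen minutes, permeabilise, stain with the routine controls, and count the grains containing filaments.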